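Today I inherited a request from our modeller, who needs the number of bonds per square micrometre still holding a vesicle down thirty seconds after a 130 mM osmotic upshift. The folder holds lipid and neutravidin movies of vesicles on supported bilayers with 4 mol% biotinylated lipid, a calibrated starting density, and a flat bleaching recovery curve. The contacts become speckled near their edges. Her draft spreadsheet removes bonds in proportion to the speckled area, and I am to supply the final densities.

Those speckles should arise when expelled water lifts the membrane into blisters, stretching bonds and driving them sideways into close contact. The flat recovery curve only tells me that thermal motion is too weak to move them. Crowding explains why the speckles are small and peripheral, but it does not pin bonds under load. The spreadsheet would therefore delete bonds that are probably still holding.

I need a bond balance. If none are lost, the new density is c = c₀A₀/A, where c₀ and A₀ are the starting density and area, and A is the area still adhered. I must get A from the new outline minus the holes, because the patch expands by roughly the blister area. The density may hardly change.

The evidence for conservation covers only a modest number of vesicles, so I will test ours. I will confirm that speckles sit under lipid domes, then integrate neutravidin intensity over the adhered area, correcting for background and photobleaching. Where the total holds, I will use the formula. Where it falls, I will flag possible breakage. I will also warn her against extending this to later minutes, when bonds may break.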